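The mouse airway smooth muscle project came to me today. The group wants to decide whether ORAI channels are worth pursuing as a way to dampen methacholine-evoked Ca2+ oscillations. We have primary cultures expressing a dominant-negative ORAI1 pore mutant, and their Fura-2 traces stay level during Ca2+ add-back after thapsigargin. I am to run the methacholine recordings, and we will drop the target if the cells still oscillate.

That rule could make us discard a good target. The add-back tells me only that entry is below what Fura-2 resolves, and a trickle that small may still refill stores between spikes. With human ORAI1-E106Q, carbachol oscillations can continue in HEK293 cells yet largely cease in HSG salivary cells. The trickle is inferred, and neither line predicts mouse muscle, so I have to check here.

The essential addition is a zero-entry group in the methacholine recordings. I'll choose a dose at which most controls oscillate, then image control, mutant and 5 µM Gd3+-treated cultures in parallel in 2 mM Ca2+. I'll also apply 5 µM Gd3+ to mutant cells that keep spiking. If they stop, they were probably relying on leftover entry. Since Gd3+ can affect other channels in muscle, that alone won't identify ORAI.

For each coverslip I'll report oscillating, plateau and nonresponding fractions, plus frequency among oscillators. Reduced entry can turn plateaus into oscillations, so counting oscillating cells alone could hide a real effect.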